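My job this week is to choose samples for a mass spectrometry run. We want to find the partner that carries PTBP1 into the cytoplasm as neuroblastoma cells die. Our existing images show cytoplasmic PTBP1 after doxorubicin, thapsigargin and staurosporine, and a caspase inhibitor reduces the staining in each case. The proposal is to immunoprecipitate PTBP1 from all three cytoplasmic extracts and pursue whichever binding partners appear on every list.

Taking the overlap assumes that one mechanism operates three times. If one drug releases PTBP1 selectively and the others release many nuclear proteins, that filter could discard the partner we want. The inhibitor does not reassure me, because stopping death could stop general leakage as well.

So the samples must wait for one more imaging experiment. I will check that PTBP2 is detectable and nuclear in our line, and that our antibodies distinguish the paralogs. Then I will stain both under every drug, using identical procedures and time points that precede rupture. The score is cytoplasmic intensity divided by whole-cell intensity, both integrated and corrected for background. A shift must exceed the spread of untreated replicates and hold up on fractionation.

Drugs that move only PTBP1 go forward, each analyzed separately. Drugs that move both provide no evidence for a PTBP1-specific carrier. These paralogs might share a carrier, though, so before dropping such a drug I will repeat the comparison with an unrelated soluble nuclear protein of similar size.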